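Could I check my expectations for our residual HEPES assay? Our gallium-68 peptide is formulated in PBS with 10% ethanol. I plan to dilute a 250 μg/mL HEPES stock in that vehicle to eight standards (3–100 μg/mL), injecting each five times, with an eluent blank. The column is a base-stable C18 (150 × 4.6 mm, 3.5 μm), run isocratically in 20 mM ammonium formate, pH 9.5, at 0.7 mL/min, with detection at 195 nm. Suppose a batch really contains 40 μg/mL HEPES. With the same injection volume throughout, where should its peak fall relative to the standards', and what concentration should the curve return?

I start from what a reversed-phase assay normally assumes: a well-retained analyte with a good chromophore, injected in something like the eluent. HEPES is very polar and absorbs weakly, so it will elute early, and I should consider whether the salts and ethanol could shift or distort its peak. They could, compared with HEPES in water. But the standards are made in the same vehicle and injected at the same volume, so they experience the same disturbance. A bias would require the batch to differ substantially from its stated formulation. Even if the stock is aqueous, a standard near 40 μg/mL is still about 84% vehicle, and making the stock in vehicle removes that small difference.

I also wonder about background at 195 nm, where chloride and ethanol can produce features near the solvent front that an eluent blank won't show. Any overlap would be shared by standards and sample, mainly affecting the intercept and the lowest standards. One vehicle injection would reveal it. The peptide should be retained far more strongly in this aqueous eluent.

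I therefore expect the batch's peak at the same retention time as the standards', with an area about 40% of the top standard's, and the curve should return about 40 μg/mL.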